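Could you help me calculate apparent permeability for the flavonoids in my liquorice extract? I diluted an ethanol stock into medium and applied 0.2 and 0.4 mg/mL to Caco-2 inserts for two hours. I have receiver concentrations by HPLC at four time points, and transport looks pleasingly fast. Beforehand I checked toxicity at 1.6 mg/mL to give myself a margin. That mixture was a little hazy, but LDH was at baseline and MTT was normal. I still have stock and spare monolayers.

Your only toxicity check used a hazy mixture, four to eight times stronger than your transport doses. Damaging constituents may have precipitated there while staying dissolved in your inserts. Fast transport could then reflect injured cells, so settle that first.

1. Prepare seven twofold doses from 0.025 to 1.6 mg/mL. Dilute in ethanol, then add equal volumes to medium. If monolayers are short, omit 0.8 and 1.6.

2. Read cell-free portions at 370 nm before and after a brief, low-speed spin. Percentage loss is 100 × (before − after) / before, and a rise with dose indicates precipitation. Clarifying the mixture won't rescue your original check, because it doesn't restore the lost exposure.

3. Expose monolayers to the series together for two hours, alongside vehicle and full-lysis controls. Calculate LDH release as 100 × (treated − vehicle) / (lysis − vehicle). Any longer exposure needs its own test.

4. Wash those monolayers and run MTT. A healthy signal cannot excuse leakage, since metabolism may decline later.

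5. Plot release and read up from 0.025. Keep only tested doses below the first that exceeds 10%, however clean the higher ones look. This is the deciding step. If 0.025 fails, go lower.

6. Add extract to cell lysate to see whether it suppresses the LDH signal. Suppression makes low readings unreliable, while its absence clears no untested dose.

7. Measure LDH in the transport inserts' own medium, repeating the run if you have no fresh samples or your doses failed.

For inserts that pass, calculate Papp = (dQ/dt) / (A × C0), using the linear rate of appearance in the receiver, the insert area and the flavonoid's measured dissolved donor concentration.

The evidence for this reversal is limited, and precipitation is not its proven cause. Your extract may be well tolerated, in which case the series will let you defend the permeability values.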